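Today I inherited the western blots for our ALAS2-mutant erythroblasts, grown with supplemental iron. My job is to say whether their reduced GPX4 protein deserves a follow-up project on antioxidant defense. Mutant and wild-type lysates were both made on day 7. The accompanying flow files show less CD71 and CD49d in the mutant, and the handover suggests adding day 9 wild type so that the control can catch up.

The GPX4 decision depends on choosing the right control, and day 9 assumes the mutant is ahead. Do I know that? I was tempted to trust CD49d because it isn't a classical iron-regulated protein. That reasoning fails, since heme-starved, iron-laden cells can have both markers down while being developmentally younger. A later control could widen the stage gap.

So I need stained cytospins first, scored blind for nuclear compaction and cell size. I'll also differentiate mutants with 1 mM 5-aminolevulinic acid and score again. More heme, more late erythroblasts and fewer iron rings on Prussian blue would support a lag caused by lack of heme. The evidence for misleading markers is too slim for me to assume that outcome.

If the mutant is behind, I'll harvest wild type on days 4, 5 and 6, without sorting, and blot a sample that looks no more mature than the mutant. If GPX4 is still lower in the mutant, delay alone is unlikely and I'll recommend following up. Any glutathione assay will need its own early control.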